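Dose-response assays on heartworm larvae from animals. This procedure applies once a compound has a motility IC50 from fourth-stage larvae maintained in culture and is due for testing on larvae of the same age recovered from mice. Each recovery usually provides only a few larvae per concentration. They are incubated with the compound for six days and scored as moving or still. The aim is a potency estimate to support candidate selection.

1. Set the highest concentration at 300–1,000 times the cultured IC50, solubility permitting. Culture yields active but underdeveloped larvae, and host-reared ones can need a hundred times more drug or beyond. Reusing the old range risks a flat line.
2. Keep one dose near the cultured value and weight the rest towards the top, where scarce larvae are most informative. For moxidectin, use 0.3, 3, 10, 30, 60 and 100 µM.
3. Inspect dosed medium beforehand and include a control at the maximum solvent level, since precipitation and solvent toxicity distort curves. Report nominal concentrations.
4. Assay both larval types together, noting length and moult completion. Evidence covers very few drugs, so each compound's shift must be measured.
5. Model percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). Responses must span 50% to locate the midpoint. If all fall short, report "above the highest usable dose". A missing upper plateau makes the estimate approximate.
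6. Judge efficacy in animals separately, because weak paralysis does not establish treatment failure.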